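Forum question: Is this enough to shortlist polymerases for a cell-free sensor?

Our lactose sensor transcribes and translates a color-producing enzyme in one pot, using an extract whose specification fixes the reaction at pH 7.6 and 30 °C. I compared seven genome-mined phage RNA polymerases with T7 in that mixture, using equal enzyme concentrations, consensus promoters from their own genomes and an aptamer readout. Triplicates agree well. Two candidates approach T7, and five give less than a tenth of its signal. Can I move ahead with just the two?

Your transcription has to happen at pH 7.6, in the same pot as translation, and that is where you measured it. So yes, go ahead with the two.

I would answer differently if you were making RNA in a separate reaction with a free choice of buffer. Some newly mined phage polymerases work several times better around pH 6.5, and a screen confined to neutral or alkaline conditions can wrongly eliminate them. How widespread that preference is remains unknown. In your sensor, however, activity at 6.5 would be unusable. An enzyme that is weak at 7.6 really is weak for this job, and an acidic titration would not change your choice.

Finish the selection in the ordinary way.

1. Subtract the signal of extract containing template and dye but no added polymerase. This accounts for background fluorescence and any transcription by the extract itself.
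2. Divide each corrected mean by the corrected T7 mean from the same plate. Every well has the same pH, so the reporter's pH sensitivity does not favor any candidate.
3. Give the two leaders and T7 the full sensor template, each with its own promoter. Keep the mixture, temperature and incubation time the same as in the finished device.
4. Purify the RNA and assess its amount and length on a denaturing gel. Because the extract contributes ribosomal RNA, use a transcript-specific probe or label. Calculate usable yield as the amount of transcript multiplied by its full-length fraction, since a bright aptamer does not guarantee a complete message.
5. Run the assembled sensor with and without lactose, and choose the enzyme that gives a strong response with acceptable background.

Record the other five as having low activity in this extract at pH 7.6 and 30 °C, and set them aside.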